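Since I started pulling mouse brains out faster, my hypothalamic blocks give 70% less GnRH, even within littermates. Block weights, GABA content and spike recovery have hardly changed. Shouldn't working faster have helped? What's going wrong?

You're most likely leaving the median eminence behind. It holds most of the hypothalamic GnRH in its nerve terminals, and lifting the brain quickly can tear it off with the pituitary stalk. It weighs almost nothing and contributes little of the block's GABA, so neither measure would change. Normal spike recovery also argues against an extraction problem.

To check, look at the underside of the next few brains under a dissecting microscope for a ragged hole or slit into the third ventricle, behind the optic chiasm. Compare quick and gentle removals in littermates, and separately extract the stalk and any tissue left attached above the pituitary. Finding the missing GnRH there would settle it.

For the fix, stay quick until the skull is open, then ease the brain back, cut the optic nerves, and snip the stalk close to the pituitary before lifting further. Freeze the block on dry ice straight away. An extra half minute costs far less than losing the terminals. If the stalk keeps tearing, approach from below and take the pituitary with the brain.

If the median eminence is intact, check that your front cut still includes the preoptic area, although losing that would usually cost less GnRH. Don't pool the quick dissections with your earlier data or apply a correction factor, because the loss will vary between animals.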